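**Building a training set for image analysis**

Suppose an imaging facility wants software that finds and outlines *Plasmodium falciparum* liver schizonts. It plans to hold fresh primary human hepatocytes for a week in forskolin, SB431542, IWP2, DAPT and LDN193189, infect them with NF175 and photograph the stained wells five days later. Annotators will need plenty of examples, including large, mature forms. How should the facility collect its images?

The five compounds in the culture medium will limit this collection before any picture is taken. When human hepatocytes are infected after roughly a week in culture, that combination is poor for both the abundance and the size of falciparum schizonts. The recipe looks sensible because IWP2, SB431542 and DAPT each help when supplied alone, but their benefits do not carry over to the full cocktail. Photographing extra fields is an inefficient answer, and software shown few large schizonts may outline them badly.

The facility should prepare separate groups of wells in serum-free Williams' E with B27, each with one additive. Wells given 0.5 µM IWP2 supply larger, more mature forms. Wells given either 10 µM SB431542 or 5 µM DAPT supply more objects to annotate.

Treatment runs from the day after plating, with daily changes and a three-hour break for inoculation in 10% heat-inactivated human serum. B27 medium and the additive then go back on, since continued culture in conventional serum medium erases the IWP2 advantage. Image both groups with identical settings and pool the pictures for training.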